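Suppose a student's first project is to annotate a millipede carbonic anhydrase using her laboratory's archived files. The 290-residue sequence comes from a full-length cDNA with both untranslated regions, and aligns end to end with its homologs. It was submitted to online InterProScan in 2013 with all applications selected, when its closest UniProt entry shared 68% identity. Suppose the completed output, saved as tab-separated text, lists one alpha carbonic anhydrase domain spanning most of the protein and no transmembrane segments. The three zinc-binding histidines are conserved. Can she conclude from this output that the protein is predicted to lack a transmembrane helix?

A tab-separated InterProScan file lists matches and does not record negative results. The absence of a transmembrane row is therefore informative only if a suitable predictor ran, received the whole protein and would have had its findings written to that file.

The online service in 2013 included TMHMM, with Phobius also available in the newer version. That detail rests on recollection of the service, but transmembrane prediction was a long-standing part of it. A local installation could lack these separately licensed programs, whereas this job ran online with all applications selected and completed. The tabular format reports their hits even though they have no InterPro accession, so saving as text would not have removed them.

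A second possibility is that the service returned stored matches instead of analyzing the sequence, and that those covered a different set of programs. Such a lookup requires an identical sequence, however. The closest UniProt entry was only 68% identical, so there is no reason to think that this protein bypassed a fresh calculation.

The input could also mislead, because membrane-spanning alpha carbonic anhydrases typically carry their helix beyond the catalytic domain, near the C terminus, where a truncated clone would lose it. Here the cDNA has both untranslated regions and the protein aligns end to end with its homologs, which disposes of a missing tail. The conserved histidines support the family assignment but say nothing about topology. Secretion or attachment through a GPI anchor is a separate matter, and the proposed statement makes no claim that the protein is cytosolic or soluble. Nor does the age of the analysis undermine it, since an ordinary hydrophobic helix was readily detectable by then.

There is little risk that the missing row reflects an analysis never performed. She can conclude that the protein is predicted to lack a transmembrane helix, attributing the prediction to the 2013 InterProScan run.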